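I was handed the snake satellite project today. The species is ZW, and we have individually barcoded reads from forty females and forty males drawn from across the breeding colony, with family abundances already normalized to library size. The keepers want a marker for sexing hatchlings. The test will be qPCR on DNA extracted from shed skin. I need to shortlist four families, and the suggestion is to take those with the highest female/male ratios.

Is there any reason to distrust that ranking? It would worry me if I were choosing FISH probes from a couple of animals. On a chromosome spread, a family near 1 can be excellent, because its W block is masked in the totals by autosomal copies, or because it occupies different arms of Z and W. For that job I would reserve about half the probes regardless of bias.

But this test is qPCR on extracted DNA. It measures total copy number, just as the reads do. A positional difference will be invisible, and autosomal copies that flatten the read ratio will flatten my assay too. Unbiased families have nothing to offer as the sex marker. With forty separately sequenced animals per sex, one snake's unusual autosomal cluster is also unlikely to mislead me.

So I will rank by ratio as suggested and take the top four with adequate counts and no overlap between the sexes. Then I will design primers, normalize to a single-copy autosomal reference, and set the calling threshold using sheds from adults of known sex.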